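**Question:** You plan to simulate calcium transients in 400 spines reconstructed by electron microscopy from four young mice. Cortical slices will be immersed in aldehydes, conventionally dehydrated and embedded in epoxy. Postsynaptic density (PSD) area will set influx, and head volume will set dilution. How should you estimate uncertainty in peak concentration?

**Model answer:** All specimens share one chemical history. Preservation can alter delicate structures consistently, creating an error that variation between animals cannot reveal. Fixed fly clock neurons, for example, keep their branches but lose fine protrusions, probably through poor stabilisation.

Here, heads can shrink while PSDs remain unchanged. The same influx would enter too small a volume, inflating concentration changes about 1.8-fold, however narrow the confidence interval.

I would therefore calibrate each structure separately, beginning with ×1.22 for head diameter, ×1.81 for head volume and ×1 for PSDs. Because the evidence across laboratories is mixed, I would check these against high-pressure-frozen tissue from the same mice, using about 300 profiles per condition. I would then report between-animal uncertainty for both corrected and uncorrected simulations.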